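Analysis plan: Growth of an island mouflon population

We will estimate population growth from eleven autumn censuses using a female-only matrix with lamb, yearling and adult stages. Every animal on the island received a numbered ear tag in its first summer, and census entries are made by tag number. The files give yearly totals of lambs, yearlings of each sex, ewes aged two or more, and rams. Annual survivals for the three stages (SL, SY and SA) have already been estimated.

The conventional estimate of recruitment is lambs per adult ewe, and its weakness is that yearlings of both sexes are often counted as ewes when age is judged by appearance. The ratio then runs low by an unknown, variable amount. Such surveys call for pooling all yearlings into the denominator and counting yearling females twice in the model.

Here, each sighting is tied to a tag fitted in the animal's birth year. Ages are therefore known, and yearlings do not enter the ewe total. We will use the conventional estimate without pooling or doubling.

For each census, we will calculate R = lambs / ewes aged two or more. Assuming that half the lambs are female, the top row will be [0, 0.5 × R × SY, 0.5 × R × SA], with R taken from the following autumn. The first entry is zero because surviving lambs will only be yearlings then, whereas surviving yearlings will have joined the adult denominator.

We will verify that 0.5 × R × adult ewes returns half of each lamb count, and report the dominant eigenvalue of the mean matrix as projected annual growth.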